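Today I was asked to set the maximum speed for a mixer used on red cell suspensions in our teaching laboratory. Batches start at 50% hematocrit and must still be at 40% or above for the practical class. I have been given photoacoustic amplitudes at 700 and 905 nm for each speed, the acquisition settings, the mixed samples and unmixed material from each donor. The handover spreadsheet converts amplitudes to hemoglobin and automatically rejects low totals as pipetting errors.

A quick pass through this spreadsheet could approve a damaging speed, because it would discard the very samples that reveal damage. The filter assumes that conserved hemoglobin means conserved signal. At these wavelengths and concentrations, I should instead expect apparent hemoglobin to shrink about as much as the intact cell fraction does. I will restore the rejected rows first.

Next I need comparable numbers. I will confirm that the geometry never changed and divide each peak-to-peak amplitude by its fluence and gain. Using tabulated extinction coefficients, I will solve P = εHb·a + εHbO2·b for the two wavelengths and call a + b the apparent total, T.

Everything then rests on each donor's unmixed material, since a thin starting batch would otherwise resemble a damaged one. It gives me T0 and a centrifuged hematocrit, H0. Remaining hematocrit is H0·T/T0, and lysis is 1 − T/T0. Our cutoff corresponds to 20% lysis, or nominally T/T0 = 0.8. That much should be detectable, although I cannot promise to see a few percent. Saturation, b/T, will hardly help because the loss mostly cancels in a ratio.

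I should not apply 0.8 blindly, as the formula tends to exaggerate heavier lysis. I will completely lyse and clarify some of each donor's material, blend it back at fractions from 0 to 30%, and fit estimated against prepared lysis. That curve gives a corrected fraction L and a hematocrit of H0·(1 − L).

There is little validation behind this, so I want two checks. A separate hemoglobin assay should rule out real pipetting errors and losses with debris. Spun hematocrits should match within about a tenth up to roughly 15% lysis, and I will rely on them near the cutoff. I will recommend the fastest speed that keeps every donor above 40% by more than the replicate scatter.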